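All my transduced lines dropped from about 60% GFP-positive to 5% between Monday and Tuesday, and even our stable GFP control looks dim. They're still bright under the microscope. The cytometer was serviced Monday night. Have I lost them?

Almost certainly not. They're bright under the microscope and your stable control dropped too, which points to the cytometer. Keep culturing as usual and set Tuesday's numbers aside.

Most likely the service reset the detector voltage or loaded a default configuration, pushing your positives below the old gate. Compare the GFP voltage, channel and compensation in Monday's and Tuesday's FCS files. If they differ, restore Monday's settings, then run untransduced cells and your stable control. Adjust the voltage until the negatives are on scale and the positives well separated, and redraw the gate. Check that your scatter gate still sits on cells too.

If the settings match, look for a swapped or badly seated filter. GFP normally needs the 488 nm laser and a 530/30 or similar bandpass. After that, suspect laser alignment, power or delay. Run the QC beads and compare with the last report before servicing. Weak or broad peaks across the blue laser's channels mean the engineer should come back, so send them both reports.

If you need numbers today, use another cytometer. For a time point that can't wait, fix cells in 2% formaldehyde for 15 minutes, wash, and keep them cold and dark alongside fixed controls. Once it's sorted, save bead target values so you can match intensities after future services.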